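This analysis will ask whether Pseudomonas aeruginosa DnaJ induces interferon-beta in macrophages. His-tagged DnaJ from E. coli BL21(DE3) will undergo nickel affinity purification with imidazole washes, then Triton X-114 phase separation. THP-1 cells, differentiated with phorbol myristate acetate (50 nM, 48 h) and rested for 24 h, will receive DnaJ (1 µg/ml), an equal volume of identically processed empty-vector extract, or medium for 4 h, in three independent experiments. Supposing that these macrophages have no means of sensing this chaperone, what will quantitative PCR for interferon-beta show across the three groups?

Because the DnaJ is made in E. coli, it could carry lipopolysaccharide, which induces interferon-beta through TLR4 and TRIF well within 4 h. Nickel purification alone would leave this a serious concern. The empty-vector extract is also an imperfect match, since a chaperone that binds hydrophobic surfaces may retain more endotoxin than a mock preparation does.

What matters is how much reaches the cells. Triton X-114 draws lipopolysaccharide into the detergent phase, including much of that associated with protein, and typically lowers it by roughly a hundredfold or more. The protein is then used at only 1 µg/ml. As a rough estimate, a well-separated preparation would contribute picograms to tens of picograms of endotoxin per millilitre, whereas a robust interferon-beta response in THP-1 macrophages generally takes nanograms per millilitre. Carry-over is therefore unlikely to produce a convincing signal. Residual detergent, imidazole and bacterial proteins that bind nickel independently of DnaJ are shared with the empty-vector group, and any background from differentiation is common to all three groups.

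If the macrophages cannot sense DnaJ, interferon-beta mRNA should therefore be low and similar with DnaJ, empty-vector extract and medium. Expression will be normalised to a stable reference gene and expressed relative to medium, with both preparations expected to give fold changes near 1. The main comparison will be DnaJ against empty-vector extract, using ΔCt values paired within each of the three experiments. Resting transcript levels may lie close to the detection limit, so scattered differences of around twofold at late cycles will not be counted as induction.

The expected result is no reproducible increase with DnaJ over either control, which will be reported as no detectable induction of interferon-beta at 1 µg/ml and 4 h.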